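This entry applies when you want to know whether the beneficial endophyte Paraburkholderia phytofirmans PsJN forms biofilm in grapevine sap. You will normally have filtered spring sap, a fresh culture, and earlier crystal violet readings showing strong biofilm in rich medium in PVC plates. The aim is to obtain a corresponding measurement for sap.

1. Give the cells a surface resembling a vessel wall, because bare PVC or glass can produce a false negative in sap even when cells grow. Cover glass well bottoms with 20 mg/mL carboxymethyl cellulose–dopamine conjugate containing 20 µL of 1 M NaOH per mL. Dopamine anchors the cellulose derivative.
2. Leave overnight at 37°C, rinse three times, and confirm the film by Calcofluor White fluorescence, since failed coating could resemble failed attachment.
3. Prepare 0, 5 and 10 mg/mL wells too. A severalfold gain is plausible, but it is unverified for PsJN or on PVC.
4. Incubate sap and rich-medium cultures for 24 hours at 28°C, starting at OD600 0.1. Record growth to recognize starvation.
5. Run cell-free blanks alongside every combination, because the negatively charged film may hold dye.
6. Empty the wells, apply 1% crystal violet for 25 minutes, and wash three times to clear loose stain.
7. Divide stained area by total area in at least ten fields, since attachment is patchy. Repeat with independent cultures, and adopt the coating that best separates cultures from blanks.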